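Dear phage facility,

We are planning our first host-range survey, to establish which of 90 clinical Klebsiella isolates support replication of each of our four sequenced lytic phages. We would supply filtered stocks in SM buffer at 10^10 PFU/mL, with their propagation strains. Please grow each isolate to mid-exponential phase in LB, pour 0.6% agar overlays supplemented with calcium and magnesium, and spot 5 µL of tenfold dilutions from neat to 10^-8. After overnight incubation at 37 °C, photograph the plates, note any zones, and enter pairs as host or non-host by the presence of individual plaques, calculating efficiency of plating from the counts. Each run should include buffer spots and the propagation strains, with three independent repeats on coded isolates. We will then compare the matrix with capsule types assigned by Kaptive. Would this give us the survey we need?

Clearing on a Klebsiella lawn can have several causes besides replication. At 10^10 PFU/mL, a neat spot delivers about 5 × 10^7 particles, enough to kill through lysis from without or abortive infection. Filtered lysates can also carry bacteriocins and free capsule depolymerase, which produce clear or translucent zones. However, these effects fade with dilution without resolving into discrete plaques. Requiring plaques therefore guards against false hosts, but could a true host give that same fading zone? Your question concerns replication, while a plaque also requires spread through a maturing lawn. Logic leaves the answer open. What a small amount of experimental evidence suggests is that some zone-only Klebsiella isolates do produce progeny in broth, although most do not and the proportion in your collection is unpredictable. Calling them all non-hosts risks losing real hosts and distorting the capsule comparison.

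Keep the spot tests, but record plaques, zone only or no effect, and add a broth test for every zone-only pair. Infect an exponential culture at about 0.1 phage per cell and sample immediately. Include phage without cells, phage with its propagation strain, and the isolate alone to reveal resident phages. Shake for 24 hours at 37 °C, remove the cells, and titrate both time points on the propagation strain. Do this twice, in duplicate. Where the titre reproducibly rises beyond titration error and the cell-free control, enter the pair as a host that amplifies in broth without plaques.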